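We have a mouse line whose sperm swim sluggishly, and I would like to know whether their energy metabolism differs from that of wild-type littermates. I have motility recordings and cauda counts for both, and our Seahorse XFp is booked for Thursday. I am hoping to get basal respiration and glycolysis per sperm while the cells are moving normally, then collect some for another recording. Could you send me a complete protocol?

Use uncoated wells with about 8 × 10⁶ sperm in 200 µl. The XFp reads only a temporary 2 µl chamber, so this load measures 80,000 cells, whereas the million typical of attached preparations would measure just 10,000. You need not tether them to avoid hypoxia. Even at this density, mixing restores oxygen between readings, and basal rates last roughly 50 minutes.

1. Prepare sperm at 100 × 10⁶/ml with wide-bore tips, allowing about two mice per six wells. Finish any bicarbonate-dependent capacitation first.
2. Dispense 80 µl into six wells, keeping two as blanks.
3. Spin at 1,300 × g for one minute in each plate orientation.
4. Replace the supernatant with 200 µl of modified Tyrode's medium (pH 7.4, 37°C, with NaCl replacing HEPES and bicarbonate). Resuspend the pellets and fill the blanks.
5. Equilibrate for 12 minutes, then cycle through two minutes of mixing, one of waiting and three of measuring. Discard two cycles and average the next four.
6. For basal respiration, subtract the oxygen consumption left after rotenone plus antimycin A, at 1 µM each. For basal glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, bearing in mind that respiratory CO₂ also acidifies. Keep motility wells drug-free.
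7. Mix each well afterward and count 10 µl. Calculate rate per sperm = measured rate / (sperm per µl × 2 µl). A whole-well denominator would understate it about 100-fold.

This load comes from one strain and is not a proven optimum. Confirm that raw oxygen rebounds every cycle and untreated rates stay level. If recovery is incomplete, mix longer or use fewer cells.

Look for settling in your sluggish line, because it would inflate the per-sperm rates. Post-run motility is also unestablished, so record recovered cells alongside an aliquot held for the same time.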